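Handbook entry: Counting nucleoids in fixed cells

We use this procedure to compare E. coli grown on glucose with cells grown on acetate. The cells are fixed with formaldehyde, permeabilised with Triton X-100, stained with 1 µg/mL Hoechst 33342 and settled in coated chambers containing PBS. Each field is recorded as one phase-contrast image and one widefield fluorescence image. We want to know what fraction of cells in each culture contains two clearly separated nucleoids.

Imaging in PBS is the normal choice, and its drawback is that it costs photons in single-molecule PAINT with Hoechst conjugates of JF503, JF549 or JF646. Those probes are brighter, and so better localised, in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0, with similar binding times. Here the stain is unconjugated Hoechst 33342, and no single molecules are localised. Keep the PBS.

1. Wash three times in PBS, because this removes excess stain and detergent.
2. Focus in phase contrast, so that the stain does not bleach before you record it.
3. Choose an exposure that avoids saturation, since clipped peaks can make two nucleoids look like one.
4. Use the same settings for both cultures, so that faint nucleoids are equally detectable.
5. Outline the cells, subtract background and count nucleoids by one fixed rule, which keeps scoring consistent.
6. Report the fraction with two nucleoids for each independent culture, because cells from one flask are not biological replicates.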